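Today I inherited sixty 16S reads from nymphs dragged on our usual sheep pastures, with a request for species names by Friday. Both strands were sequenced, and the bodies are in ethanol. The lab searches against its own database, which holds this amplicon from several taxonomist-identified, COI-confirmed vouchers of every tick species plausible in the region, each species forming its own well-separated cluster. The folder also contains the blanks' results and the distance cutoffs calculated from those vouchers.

Can I simply take the best hit? That goes wrong when a reference bears the wrong name, especially if the true species has no correct entry to compete with it. Even a perfect match to a complete public mitogenome can mislead that way. What I need to know is whether the matching region clusters with independently identified members of the species, and whether the alternatives are represented.

Our database already meets both conditions. Its names come from examined vouchers, its clusters are based on this very amplicon, and it covers the regional candidates. I have no reason to rebuild it, so I will run the ordinary search.

1. I will check the extraction and PCR blanks, then inspect the traces for poor signal and mixed peaks.
2. I will remove primers and low-quality ends, and assemble each pair of reads into a consensus. Unreadable samples will go back for sequencing.
3. I will BLAST each consensus against the lab database and make sure that the alignment spans essentially the whole query.
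4. I will calculate distance to the best hit as differing sites divided by compared sites. Two differences across 400 sites, for example, would be 0.005.
5. I will accept the top hit's name whenever that distance falls within the established cutoff.
6. I will record the name, reference voucher, identity, coverage and database version, and keep the bodies under their sample numbers.

If a good read falls outside the cutoff, I will leave that nymph unnamed until it has been examined and sequenced for COI, as we would with any unmatched specimen. That need not hold up the others.

For everything within the cutoff, the top hit is the answer, and it goes straight into Friday's table. I can start on the traces this afternoon.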